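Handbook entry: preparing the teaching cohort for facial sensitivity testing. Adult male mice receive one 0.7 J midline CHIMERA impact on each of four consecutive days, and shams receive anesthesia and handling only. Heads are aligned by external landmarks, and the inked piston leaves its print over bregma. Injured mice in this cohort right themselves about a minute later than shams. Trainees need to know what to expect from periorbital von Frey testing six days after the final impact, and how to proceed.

The ink print lies over bregma, so the standard expectation of lowered thresholds applies. Matching settings and righting times can mislead when the piston lands several millimeters farther forward, where it can cause similar unconsciousness with little facial sensitization. That has not happened in this cohort.

1. Keep the energy and schedule unchanged, because both the dose and the contact point suit the headache model.
2. File the ink records with the righting times, so that later users can see what was delivered.
3. Habituate the mice to the testing enclosure, because struggling makes withdrawals hard to score.
4. Score grimace around day five after the last impact, because filaments do not measure spontaneous pain.
5. Measure thresholds on day six, blind to group, to keep expectations out of the scoring. Report injured minus sham with a confidence interval, and expect a clear drop.
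6. Collect trigeminal ganglia around day seven for Egr1, which provides supporting evidence from the sensory pathway serving the face.

No additional placement group is needed.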